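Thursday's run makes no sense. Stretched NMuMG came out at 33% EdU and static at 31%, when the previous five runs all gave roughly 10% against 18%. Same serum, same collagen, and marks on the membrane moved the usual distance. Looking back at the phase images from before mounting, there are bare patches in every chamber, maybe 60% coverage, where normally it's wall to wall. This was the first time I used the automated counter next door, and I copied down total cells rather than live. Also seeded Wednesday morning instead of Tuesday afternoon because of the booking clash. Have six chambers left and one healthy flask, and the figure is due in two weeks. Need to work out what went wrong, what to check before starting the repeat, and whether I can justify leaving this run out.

The cells were almost certainly subconfluent. Counting dead cells and seeding late both left me short, and without a continuous sheet I'd expect high EdU and no suppression by stretch.

Before repeating, I'll check that counter against a trypan blue haemocytometer count, look for over 90% viability, and reseed a backup flask. Then I'll seed the usual live number on the usual schedule, mounting only once phase images show full coverage. If gaps persist, I'll wait a day and check the coating. One pair goes first, leaving four chambers in reserve, and I'll order more today.

Excluding Thursday is justified because the images taken before mounting show it wasn't a monolayer. I'll apply one confluence criterion to every run, keep the data and disclose the exclusion as retrospective. The five good runs can make the figure now.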